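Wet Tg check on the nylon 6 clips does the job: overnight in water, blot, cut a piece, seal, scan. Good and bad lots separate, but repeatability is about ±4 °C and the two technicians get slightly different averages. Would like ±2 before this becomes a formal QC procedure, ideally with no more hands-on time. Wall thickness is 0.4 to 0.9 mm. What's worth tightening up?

Tighten specimen thickness and soak conditions first. Overnight at room temperature brings a 0.4 mm wall fairly near saturation, but 0.9 mm takes several days. Tg depends strongly on water content, so technicians cutting from different places could explain both the scatter and the offset.

Cut before soaking, always from the same thin location, ideally with a punch that gives a flat piece of 5 to 10 mg. Then fix the time and temperature, say 24 ± 1 hours at 40 °C, and let it cool in the water. That adds no handling. Confirm once that 48 hours gives the same Tg and that good and bad lots still separate, since some of the present difference could come from how fast they absorb water. If the gap shrinks, keep your overnight soak, but control its duration, temperature and sampling location.

Next comes the transfer. Thin pieces dry quickly, while leftover surface water gives an ice melting peak that can distort the transition. Keep each piece submerged until needed, press it once between lint-free wipes, and seal it in a hermetic pan within 30 seconds.

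Lock the analysis as well. Use one saved method, for example −70 to 40 °C at 10 °C/min, taking the half-height midpoint on the first heating with fixed limits. Avoid any preheating step, which drives water out of the nylon. The quickest way to locate the offset is to have both technicians analyse the same ten existing curves. If they disagree, analysis is contributing, and if they agree, look to preparation.

To validate it, have each technician run six pieces from a good lot and six from a bad one over three days. You need a standard deviation near 1 °C for 95% of results to fall within ±2. If you narrowly miss, averaging duplicates cuts random scatter by about 30%. Keep a bag of good clips as a control and chart one with each batch.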